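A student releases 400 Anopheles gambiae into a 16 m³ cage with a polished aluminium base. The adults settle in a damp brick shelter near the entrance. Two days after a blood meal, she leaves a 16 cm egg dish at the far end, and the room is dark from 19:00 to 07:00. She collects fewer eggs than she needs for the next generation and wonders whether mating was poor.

The polished base stands out here, because it surrounds a small, unlit dish in a large cage.

**1. Why does her count not demonstrate poor mating?**

Under these conditions females often deposit eggs on the floor, possibly because it resembles water. Her dish covers only 0.02 m² and may be missing eggs that were produced normally.

**2. What should she do on the next collection night?**

She should move the dish beside the shelter before dusk and keep a dim, cool lamp pointed at it until morning. The beam should barely pick out the dish and mostly avoid the aluminium. The room lights can still go off at 19:00, provided the lamp stays powered.

**3. How can she tell whether this works, given that it has had little formal testing?**

She can alternate brightness levels, including no lamp, between similar collections. Counts from precleaned floor squares, scaled to the full base, estimate the floor eggs. She then divides dish eggs by dish plus floor eggs and chooses the faintest setting that captures a high share.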